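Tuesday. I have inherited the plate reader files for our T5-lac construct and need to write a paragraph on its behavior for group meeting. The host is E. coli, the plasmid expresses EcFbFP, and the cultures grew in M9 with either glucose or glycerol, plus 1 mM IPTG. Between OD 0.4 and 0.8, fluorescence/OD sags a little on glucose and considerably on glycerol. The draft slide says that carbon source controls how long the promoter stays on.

What catches my eye is strongly expressed EcFbFP in M9, fading faster on glycerol. That reporter, like PpFbFP, can produce this pattern with an unchanging promoter. Some protein gets degraded, and flavin may run short, though that is unproven. I can't endorse the slide yet.

I'll swap in iLOV and build a matching YFP control, keeping promoter, backbone and strain. Both will grow aerobically on each carbon source at the same IPTG concentration. After subtracting empty-vector fluorescence/OD, I'll compare exponential-phase slopes. The claim survives only if YFP shows the same decline.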